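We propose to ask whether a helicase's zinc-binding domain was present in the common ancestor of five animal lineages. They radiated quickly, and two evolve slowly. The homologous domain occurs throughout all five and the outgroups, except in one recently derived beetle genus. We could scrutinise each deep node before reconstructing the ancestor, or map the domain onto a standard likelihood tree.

Review. Unequal rates caught my eye, since a side trait that feeds a score can manufacture a distinctive group. Fly stem cells enlarged by a death inhibitor can look deformed simply because big cells have more convoluted outlines. Given short internodes and faster neighbours, your two slow lineages might likewise be grouped falsely, through retained ancestral residues.

But that matters only if the answer depends on the deep branching order. All five lineages and the outgroups carry the domain, so every arrangement implies ancestral presence and one late loss in beetles. Use the standard tree and map the domain onto it.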